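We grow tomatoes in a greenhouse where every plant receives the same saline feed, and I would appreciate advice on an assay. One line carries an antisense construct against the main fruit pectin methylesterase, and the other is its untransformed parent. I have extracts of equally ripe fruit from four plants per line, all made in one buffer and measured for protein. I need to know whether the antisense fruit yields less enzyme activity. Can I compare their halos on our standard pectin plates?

Your groups differ by a construct that lowers how much enzyme is made, while their salt exposure is the same. A difference in amount survives extraction, so your standard plates are appropriate.

A shared plate can mislead when salt-treated plants are compared with untreated ones. Salt appears to stimulate enzyme already in the wall, and that difference disappears once both extracts sit in the same buffer and gel. Your question does not depend on preserving any such ionic difference, so you have no need for salt-supplemented gels.

Keep the extracts from individual plants separate, and adjust them to the same protein concentration with extraction buffer. Load 5 µg per well, placing both lines and a boiled control on every plate. Add a dilution series of the parent extract to check that halo size responds to enzyme amount over your range. After a night at 37°C, stain with ruthenium red and measure the areas, treating each plant as one replicate. If the antisense halos are consistently smaller, report reduced extractable pectin methylesterase activity.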